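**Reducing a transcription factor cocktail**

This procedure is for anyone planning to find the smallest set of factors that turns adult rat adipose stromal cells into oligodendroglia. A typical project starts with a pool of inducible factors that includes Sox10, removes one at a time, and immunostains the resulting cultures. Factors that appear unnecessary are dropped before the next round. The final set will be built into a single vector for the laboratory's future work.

1. **Define success as small, branched cells positive for myelin-associated glycoprotein (MAG).** This choice governs every omission. Sox10 alone makes these stromal cells proliferate and stain for O4 while they remain flat, unbranched and vacuolated. If retaining O4 counts as success, you can remove necessary partners and wrongly conclude that one factor is enough.

2. **Include vector-only and Sox10-only wells in every round.** The first shows the starting background, and the second shows what Sox10 produces without full conversion, including a few MAG-positive cells. Also carry the full pool and Sox10/Olig2/Zfp536, which gives many branched, MAG-positive cells.

3. **Keep culture conditions constant.** Use Neurobasal with B27, 1 μg/ml doxycycline, 20 ng/ml EGF, 20 ng/ml bFGF, 10 ng/ml PDGF-AA and 10 ng/ml d-biotin. Do not interrupt doxycycline, because even the three-factor phenotype depends on it.

4. **Allow at least three to four weeks before scoring.** At that stage the three-factor cocktail has produced just a few separate branched cells. Colonies stand out by six weeks, making that a convenient time to compare omissions.

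5. **Count qualifying cells over equal areas of replicate wells.** Record O4 as supporting evidence only. Use numbers instead of presence or absence, because Sox10 plus Olig2 produces the odd branched, MAG-positive cell too.

6. **Check promising sets by Mbp and Mog qPCR.** Look for strong induction over the controls, as both transcripts are present at low levels initially. Merely finding CNPase or endogenous Olig2 confirms nothing, since the starting cells have CNPase and Sox10 alone turns on Olig2.

7. **Test the final candidates for axon ensheathment in doxycycline.** MAG is a likely sign of conversion, though it might also result from high transgene activity.

8. **Choose the set.** Build the vector from the fewest factors that still give abundant small, branched, MAG-positive cells, well above Sox10 alone, and pass the ensheathment test.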